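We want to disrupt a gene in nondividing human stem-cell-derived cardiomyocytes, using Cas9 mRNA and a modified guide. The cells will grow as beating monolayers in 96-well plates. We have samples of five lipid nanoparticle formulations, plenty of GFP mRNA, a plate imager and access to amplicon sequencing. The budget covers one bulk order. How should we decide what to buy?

Your supplies make it easy to judge the particles while they carry something other than their intended load. A vehicle and its contents work as a unit, however, so changing the contents can change which vehicle does best.

Imaging would tell you how well one short message arrives and is translated. Editing demands that a much longer message and a small guide both function in one cell. Order on the images, and you could spend the whole budget on an inferior editor without ever learning that it was.

In human neurons, even a severalfold GFP advantage can turn into an editing deficit, possibly because the RNAs are packaged, protected or released differently. For cardiomyocytes this is only a suspicion, which a direct comparison will settle.

Use GFP just to confirm delivery and spot toxicity, and keep the dim samples. Load all five with Cas9 mRNA and the same guide in equal masses. Borrow the neuronal starting dose, 125 ng total RNA per 20,000 cells in 100 µL, and add a lower one, with at least three wells each. Sequence at about two weeks and compare mean indel fractions at matched dose, alongside viability. Place the order once the best editor holds up with fresh particles and a new differentiation.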